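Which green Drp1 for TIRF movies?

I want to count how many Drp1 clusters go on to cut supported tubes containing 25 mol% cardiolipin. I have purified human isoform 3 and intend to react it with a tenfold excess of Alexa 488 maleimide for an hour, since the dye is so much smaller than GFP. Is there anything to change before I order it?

Skip that order. On native cysteines, this dye all but wipes out lipid-stimulated GTPase activity, even in preparations that still bind. GFP also does harm, whichever end carries it.

Make Drp1 with C-terminal mEGFP, though N-terminal mEGFP or BODIPY-FL iodoacetamide might serve too. Since labs see different behavior, test yours with no unlabeled protein mixed in. It must remain on washed cardiolipin tubes and hydrolyze GTP faster with cardiolipin liposomes than without. Run wild type in parallel. Once the C-terminal fusion passes, image 0.5 µM of it with 0.5 µM unlabeled Drp1.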